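## Paired shells do not prove geminate assembly

When testing geminivirus coat protein mutants, it is unsafe to read wild-type-like gradient banding and paired particles as evidence that a mutation is tolerated or rescued by full-length DNA. Expressed in trans with a full-length replicon in leaves, interface mutants can make abundant "doubles", two adjacent isometric shells, with no detectable geminates. Their caesium sulphate gradient profiles still resemble wild type. Wild-type coat proteins also make many doubles in this system, alongside true geminates.

## Score the junction

Prepare mutant and wild type identically, and dialyse the peak gradient fractions. Apply 10 μL to glow-discharged formvar/carbon grids for 5 minutes. Wash three times on water for 15–20 seconds each, stain with 2% uranyl acetate for 15 seconds, blot, air dry and image by electron microscopy.

Call a pair geminate only when a straight, full-width line divides its halves. This visual criterion reveals defects that gradients miss.

Compare coded micrographs: such junctions in wild type alone indicate an interface defect, while their presence in both samples calls for comparing frequencies. If neither shows them, troubleshoot the preparation before judging the mutant.

For begomovirus coat proteins, half-length alphasatellite DNA is a workable cross-check. With it, the interface mutants give only single shells, while wild type gives singles and geminates.

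## Why doubles mislead

Buoyant density mainly reflects protein and nucleic acid composition, so banding indicates particle formation without establishing shape.

One possible explanation for doubles is that encapsidation starts at two positions on one DNA, leaving two tethered shells. They could instead be separate shells stuck together, or weak geminates that round up during preparation. Junction scoring detects the defect in each case, but does not distinguish failed assembly from instability.

## Where this applies

Doubles without geminates occur with the R48A and M59D mutants of Ageratum yellow vein virus coat protein in Nicotiana benthamiana. Doubles also form there with wild-type coat proteins from three geminivirus genera supplied in trans, whereas wild-type infection gives essentially all geminates. Other interface mutations, mutants of other viruses, and mutants expressed from their own genome or during infection are untested, so assume their pairs could be either form until inspected.

By default, inspect junctions beside a wild-type control and count only pairs with a straight, full-width junction as geminate.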